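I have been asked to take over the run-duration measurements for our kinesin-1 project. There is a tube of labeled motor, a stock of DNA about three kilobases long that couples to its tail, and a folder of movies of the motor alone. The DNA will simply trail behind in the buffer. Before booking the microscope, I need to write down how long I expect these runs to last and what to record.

My first instinct is to predict no change, since drag is trivial. But I only see a run end when the motor escapes, and sluggish DNA could keep it close enough to rebind invisibly. Preventing one escape in three gives 1/(1 − 1/3), or 1.5 times the duration. I'll pencil in 35 to 50% longer and leave room for double. That figure is shaky, so I'll dye the DNA and compare carriers with bare motors in each movie. I won't reuse it for stretched tethers, where detachments show up as backward slips.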